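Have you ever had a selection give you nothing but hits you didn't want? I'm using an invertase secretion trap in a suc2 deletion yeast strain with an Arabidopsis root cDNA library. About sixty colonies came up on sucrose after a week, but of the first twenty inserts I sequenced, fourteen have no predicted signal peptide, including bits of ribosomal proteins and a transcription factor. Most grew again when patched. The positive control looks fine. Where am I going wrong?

You may be doing nothing wrong, as this trap is known for false positives. Many random peptides can export enough invertase for growth, and six plausible hits in twenty is workable. I'd consider these causes, in order.

1. The inserts encode accidental signals. Translate each in the frame fused to SUC2, from the first ATG, and run that peptide through SignalP and a transmembrane predictor. Wrong frames, reversed inserts and UTRs can all supply hydrophobic stretches, whatever the annotation says.

2. The selection is too permissive. A week allows weak exporters and cross-fed neighbors through, and heavy patches hide the difference. Streak for single colonies on 2% raffinose with about 2 µg/mL antimycin A, and score at three to four days beside empty vector and your positive control.

3. Growth comes from a second plasmid or a host mutation. Rescue the plasmids through E. coli and retransform fresh yeast. If growth follows the plasmid, the insert is responsible.

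Do the translations first, since they cost nothing, then restreak all sixty and sequence only the survivors. If junk still dominates, use a normalized, 5′-enriched library to reduce abundant ribosomal transcripts and internal fragments. Keep hits that are in frame from the native start codon, and confirm your favorites as full-length proteins in plants, using mCherry because GFP fluoresces poorly in the acidic apoplast.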